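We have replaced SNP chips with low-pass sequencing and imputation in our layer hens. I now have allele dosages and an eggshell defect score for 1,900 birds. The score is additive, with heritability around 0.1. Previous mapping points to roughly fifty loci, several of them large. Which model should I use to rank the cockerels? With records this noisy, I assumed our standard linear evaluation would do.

Sequencing does not remove GBLUP's limitation: every variant gets equal prior variance, so it gains almost nothing from your trait having few loci. A tuned random forest can focus on the large ones and may rank cockerels better. Additivity does not prevent this, and few, noisy records favour it.

Simulate your flock, including imputation errors, with nested sets of 50, 100 and 5,000 QTL. Cross these with your own and larger reference sizes and heritabilities. Tune on one separate replicate, then fit both models to about 20 shared replicates and predict the following generation. Correlate predictions with true breeding values and report paired differences with standard errors. Also regress true on predicted values, expecting a forest slope above one.

Give most weight to the scenario whose top regions resemble yours, because adding QTL erodes forest accuracy while scarcely affecting GBLUP. Any gain should be modest. The fifty-locus guide comes from one simulation design and could shift with sequence data. Bayesian variable selection deserves a place in the comparison too.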